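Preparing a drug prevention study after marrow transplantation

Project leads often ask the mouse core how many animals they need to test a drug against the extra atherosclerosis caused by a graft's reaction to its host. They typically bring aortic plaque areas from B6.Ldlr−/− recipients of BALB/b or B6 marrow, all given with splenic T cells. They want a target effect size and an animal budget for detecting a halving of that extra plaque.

1. Base the target on BALB/b marrow plus T cells versus BALB/b marrow alone, running a pilot if necessary. This matters most. Marrow alone provokes little graft-versus-host disease and supplies genetically identical macrophages. Subtracting across donors can give the wrong sign, because BALB resistance can apparently outweigh alloreactivity and leave smaller plaques than B6 grafts despite damaging T cells.

2. Include B6 marrow with and without B6 T cells concurrently. This pair serves only to establish whether the T-cell effect depends on mismatch.

3. Give 9 Gy and five million marrow cells, adding five million T cells as assigned. Start with about fifteen mice per group. Confirm comparable weight and survival, since severe illness complicates interpretation.

4. Feed western diet for eight weeks from day ten. The delay allows gut recovery, and chow produces too little plaque.

5. Quantify root and whole-aorta lesions, and examine aortic T cells. Routine organ histology and clinical scoring can overlook a mild response.

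6. Assay cholesterol and lipoprotein fractions. Alloreactivity can raise VLDL, so both the harm and a drug's benefit could act through lipids.

7. Compute D = mean area with T cells − mean area without, separately by donor. Test the donor-by-T-cell interaction, expecting D to be positive for BALB/b and close to zero for B6.

8. Enter half the BALB/b D and the pilot variance into the power calculation. Budget for drug and vehicle in marrow-only recipients too, and power for the difference in drug effect between graft types, because a treatment may reduce ordinary plaque. For CD8 depletion, use isotype controls.

9. Verify the effect locally before approving the budget. Reports from other laboratories are mixed, and support is limited to early lesions in this pairing. With other strains, compare the marrow-only groups to gauge the donor contribution.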